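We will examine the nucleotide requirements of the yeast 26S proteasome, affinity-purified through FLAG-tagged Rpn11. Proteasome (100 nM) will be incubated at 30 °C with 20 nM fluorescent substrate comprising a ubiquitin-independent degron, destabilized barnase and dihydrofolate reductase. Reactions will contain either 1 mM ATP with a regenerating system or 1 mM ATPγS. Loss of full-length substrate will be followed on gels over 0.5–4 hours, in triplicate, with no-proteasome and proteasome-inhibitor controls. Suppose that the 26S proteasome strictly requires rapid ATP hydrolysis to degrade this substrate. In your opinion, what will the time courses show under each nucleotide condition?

I start from the fact that ATPγS supports 26S assembly and gate opening but is hydrolysed only slowly. If rapid hydrolysis is essential, the substrate may bind under that condition, but it will still run as full-length protein on a gel.

I do wonder about free 20S core, which could attack the disordered degron or destabilized barnase without ATP. A single cut would count as substrate loss, and a proteasome inhibitor would block it too. However, purification through Rpn11 selects for lid-containing particles, and both nucleotides stabilize the holoenzyme. At a rough few percent contamination, each free core would need to process several substrates to remove much of the 20 nM pool. With yeast 20S gates mostly closed, I expect at most a slow background, which a native gel and a matched 20S control could assess if it appears.

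I therefore expect progressive loss of full-length substrate with ATP and regeneration, possibly leaving a DHFR-containing fragment if that domain resists unfolding. With ATPγS, I expect the band to remain largely intact over four hours, close to the no-proteasome and inhibitor controls.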